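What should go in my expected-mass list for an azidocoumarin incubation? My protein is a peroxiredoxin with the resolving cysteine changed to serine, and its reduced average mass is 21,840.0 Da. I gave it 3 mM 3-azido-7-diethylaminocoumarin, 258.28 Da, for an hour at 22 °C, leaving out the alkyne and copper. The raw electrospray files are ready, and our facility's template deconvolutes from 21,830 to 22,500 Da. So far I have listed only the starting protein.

Add two products, at 22,070.3 and 21,807.9 Da, and lower the window to about 21,700 Da so that you can see both. Leaving out the click reagents does not make this azide inert. The peroxidatic thiol can attack it and release nitrogen, forming a sulfenamide with a shift of 258.28 − 28.01 = +230.27 Da. The other entry is protein minus sulfur, at −32.06 Da, which your template would cut off. Dehydroalanine would be about 2 Da lighter still.

Keep 21,840.0 Da on the list without assuming it will be the tallest peak. You need no entry for an adduct that retains the azide.

To verify the assignments, confirm that both products are missing with solvent alone and when the cysteine is capped beforehand. The origin of the sulfur loss is unsettled, so also try softer ionization. A shift of intensity from that peak into the adduct suggests gas-phase breakdown, meaning the adduct alone undercounts reaction. The supporting evidence is narrow and does not predict yields, so follow your own reaction over time.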